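Dear student,

An entire biosynthetic gene cluster can be missing from the assembly of a GC-rich bacterium that carries it. Assemblers that start from short reads inherit their gaps, possibly caused by library bias or collapsed repeats, even at great depth. Extra effort downstream seldom restores what an early step has excluded. Keep that in mind for your project.

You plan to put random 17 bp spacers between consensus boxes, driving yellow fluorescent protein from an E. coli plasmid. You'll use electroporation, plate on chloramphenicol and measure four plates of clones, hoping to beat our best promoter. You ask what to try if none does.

Your early step is getting a transformant to grow. The colonies are your assembly, and the promoters you want may be the missing cluster, so you could wrongly decide that nothing stronger exists. Genome researchers can assemble long reads independently, but you have no equally tested alternative.

Nearly optimal promoters can be lost in bulk during cloning, leaving a misleading ceiling and survivors rich in motifs that hold transcription back. You'll be tempted to weaken translation, but that need not rescue them, as the damage probably arises from transcription or the RNA itself.

First compare your library with a promoterless one and a low-activity one with 15 bp spacers. Match DNA and competent cells, repeat the assemblies, count colonies and sequence about 48 from each. If yours is depleted and skewed, try repressing transcription until the assay, accepting that remedy only if counts and composition approach the controls.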